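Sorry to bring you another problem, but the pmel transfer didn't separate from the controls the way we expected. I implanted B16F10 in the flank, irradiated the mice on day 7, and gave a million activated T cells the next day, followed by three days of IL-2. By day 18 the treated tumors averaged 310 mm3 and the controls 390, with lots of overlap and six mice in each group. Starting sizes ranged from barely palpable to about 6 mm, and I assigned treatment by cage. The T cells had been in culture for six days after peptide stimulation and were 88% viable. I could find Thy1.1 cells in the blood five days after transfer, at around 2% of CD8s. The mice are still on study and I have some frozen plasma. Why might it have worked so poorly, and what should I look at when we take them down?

My best bet is too little T cell expansion, since 2% of CD8s is low after irradiation and you don't mention a vaccine. Pmel cells usually need restimulation in vivo to control established B16. Next time, add hgp100 vaccination at transfer (viral vector, or peptide with adjuvant), or try 5 to 10 million cells if you must avoid vaccinating. Check that you gave about 5 Gy and that your IL-2 dose and units match a published pmel regimen.

Noise could also hide a modest effect, given your starting sizes and cage assignment. Plot each mouse against its own baseline now, then repeat with about ten per group, enrolled at 3 to 5 mm and randomized by size within cages. Poor tumor recognition comes third.

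At takedown, count Thy1.1 CD8 cells in tumor, draining node and spleen, and restimulate some with peptide. Few everywhere suggests poor expansion or persistence, while plenty in spleen but few in tumor suggests poor entry. If they're in the tumor but make little IFN-gamma and are high in PD-1 and TIM-3, try PD-1 blockade. If they're functional, check tumor gp100 and H-2Db, and change to a fresh B16 stock if gp100 is low or H-2Db won't induce with IFN-gamma.

Fix half of each tumor for Thy1.1 staining, and leave the plasma frozen, as it's unlikely to settle this.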